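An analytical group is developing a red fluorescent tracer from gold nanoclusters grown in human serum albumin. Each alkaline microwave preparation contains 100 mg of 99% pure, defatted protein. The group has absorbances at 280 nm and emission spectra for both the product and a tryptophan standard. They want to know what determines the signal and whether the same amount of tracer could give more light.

In dilute solution, integrated emission I is proportional to absorbance A times quantum yield QY. Dividing by a reference, r, cancels the instrument factor, and correcting for refractive index n gives

QY = QYr × (I/Ir) × (Ar/A) × (n/nr)².

Use 0.12 for tryptophan, and integrate only the tracer's red band.

At fixed absorbance, more light requires that less excitation be lost as heat. Bound fatty acids may reduce that loss by making the clusters' surroundings stiffer or less polar, although this mechanism is unproven. With bovine albumin, high purity helps most, but defatting sacrifices some emission. Pure protein that retains its fatty acids is thus preferable as supplied, while six palmitic acids per defatted molecule add about a quarter to the yield.

A protein mass m contains m/M moles, so the palmitic acid required is 6 × m × 256/M. With M near 66,400, 100 mg needs 2.3 mg, delivered in ethanol before or right after synthesis.

Transfer to human albumin needs testing. Give fresh aliquots 0, 1, 2 and 6 equivalents, match their ethanol and age, and adopt the addition if QY climbs with dose.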